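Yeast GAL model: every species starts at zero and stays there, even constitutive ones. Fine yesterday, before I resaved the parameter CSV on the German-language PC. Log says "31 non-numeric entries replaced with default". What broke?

Almost certainly, the German PC saved your numbers with decimal commas, so 0.05 became 0,05. Your loader couldn't parse 31 of them and substituted its default, evidently zero. With zero synthesis rates and zero starting amounts, nothing is ever made, even the constitutive species.

Open the CSV in a plain text editor to check. If you see entries like 0,05, probably with semicolons between columns, that's the cause. The safest fix is to restore yesterday's file from version control or a backup and redo any edits in the text editor. Otherwise, tell the loader about the format, using pd.read_csv(path, sep=";", decimal=",") in pandas or read.csv2 in R. You can also convert a copy of a semicolon-separated file by replacing commas with points first, then semicolons with commas. If the columns are still comma-separated and the values are quoted, keep the comma separator and change only the decimal setting.

If you instead see dates such as 01. Mai, the spreadsheet misread the values when it opened the file. German Excel can turn 1.5 into a date and 1.250 into 1250, and the latter may load without any warning. Changing separators won't undo that, so recover those values from the old file, the parameters saved with an earlier run, or their original sources. Both kinds of damage can occur together.

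After the repair, confirm that the log reports no replacements, print the loaded parameters, and check that you can reproduce one of yesterday's runs. As a quick extra test, a constitutive species with simple turnover should settle at its synthesis rate divided by its degradation plus dilution rate constant.

To prevent a repeat, make the loader stop with an error on any non-numeric entry. If you need to edit on that PC again, set the decimal symbol to a point, and the digit grouping symbol and list separator to commas, in the Windows regional settings before opening the file.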